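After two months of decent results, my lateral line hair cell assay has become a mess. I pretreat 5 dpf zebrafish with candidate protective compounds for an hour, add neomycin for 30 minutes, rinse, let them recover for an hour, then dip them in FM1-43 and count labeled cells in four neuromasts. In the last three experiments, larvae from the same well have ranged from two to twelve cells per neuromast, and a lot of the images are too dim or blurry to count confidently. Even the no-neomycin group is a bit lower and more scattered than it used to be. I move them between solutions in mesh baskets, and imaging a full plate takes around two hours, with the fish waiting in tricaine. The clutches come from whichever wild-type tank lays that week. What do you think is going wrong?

My best bet is the two-hour wait. FM1-43 signal fades and redistributes, damaged cells keep dying, and larvae deteriorate in tricaine. Since controls have slipped too, suspect the readout first. Plot existing counts against imaging order: a decline supports this. Stagger treatments so each group gets the same recovery, then label with 3 µM dye for 30 to 45 seconds, rinse, anesthetize, and image within 15 minutes.

Next is a degraded reagent, which would explain the recent onset. Use a fresh dye aliquot and fresh tricaine buffered to pH 7. Remake the medium too, since calcium and magnesium affect both dye and neomycin entry.

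Third, clogged or crowded baskets can cause uneven exposure within a well. Replace the mesh, keep to about ten larvae each, and submerge fully. Clutch differences are less likely to explain scatter within wells, but record the tank.

To separate these, take untreated larvae from one clutch, compare old and fresh solutions, and image immediately and at two hours. Include one group transferred by pipette. Mount in low-melt agarose and take short z-stacks of the same four neuromasts to deal with blur.

If it stays messy, fix everything after recovery in 4% PFA and stain for parvalbumin or myosin VI. For full plates, I'd probably switch anyway.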